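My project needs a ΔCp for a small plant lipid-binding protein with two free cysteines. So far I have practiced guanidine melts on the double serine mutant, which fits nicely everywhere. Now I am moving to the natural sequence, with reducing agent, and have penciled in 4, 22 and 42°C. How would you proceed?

Measure the natural sequence at more temperatures, say 4, 10, 16, 22, 32 and 42°C in duplicate. Fit the warmest four to the Gibbs-Helmholtz equation and predict the other two. Keep cold points that agree within measurement and prediction error, and exclude and report systematic departures.

Apparent ΔG can stop falling in the cold, dragging ΔCp down, and three temperatures cannot reveal that. Wild-type E. coli RNase H does this below 15°C despite reductant, although its cysteine-free variant behaves normally. That is only one protein, so let your own data set the cutoff.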